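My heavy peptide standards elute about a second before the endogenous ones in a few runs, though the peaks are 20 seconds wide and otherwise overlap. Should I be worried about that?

No. A one second offset on a 20 second peak, in only a few runs, is not a concern. It is probably no more than one acquisition cycle, and because heavy and light are sampled at slightly different moments, a little noise can move the apparent apex by a point.

Standards labeled with carbon-13 and nitrogen-15 should essentially coelute with the endogenous peptide. Deuterated standards often do run slightly early on reversed phase, so a small lead would be expected with those.

Use the same integration boundaries for both forms, wide enough to include both peaks, and carry on. I would only look closer if the offset grew to several seconds or the endogenous peak showed a shoulder or different fragment ratios from the standard. That suggests interference, which you can usually fix by dropping the affected fragment from both forms.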